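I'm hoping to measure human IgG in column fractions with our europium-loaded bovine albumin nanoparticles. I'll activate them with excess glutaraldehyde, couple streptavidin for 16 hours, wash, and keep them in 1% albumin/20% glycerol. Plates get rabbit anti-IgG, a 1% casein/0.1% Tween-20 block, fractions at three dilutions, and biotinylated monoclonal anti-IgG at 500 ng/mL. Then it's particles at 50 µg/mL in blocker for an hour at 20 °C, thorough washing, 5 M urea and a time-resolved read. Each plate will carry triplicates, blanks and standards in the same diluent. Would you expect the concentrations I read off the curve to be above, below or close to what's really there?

The excess glutaraldehyde is what catches my eye, because you don't list a quench, and leftover aldehydes could attach particles to the coating antibody or blocker without any help from biotin. But how much reactivity would survive until the assay? The particles spend 16 hours with streptavidin, get washed, and then sit in 1% albumin, which offers roughly 9 mM lysine side chains. That should cap the accessible aldehydes. They then meet the plate in 1% casein, about 200 times their own mass, with Tween to discourage ordinary adsorption. I wouldn't expect much sticking after thorough washing.

Suppose a little remains. To push your concentrations up, it would have to be greater in the fraction wells than in standards containing the same amount of IgG. They all have the same coating, block, diluent and particles, and unbound sample is washed away before the particles arrive. So that background would appear in the blanks and be built into the curve, costing a little sensitivity at the bottom without shifting the values above it. The urea step and the read are shared too.

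I'd expect your results to be close to the true concentrations. Fit the standards on each plate, use the dilutions that fall clearly above the blank and below the plateau, multiply by their dilution factors, and average those that agree.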